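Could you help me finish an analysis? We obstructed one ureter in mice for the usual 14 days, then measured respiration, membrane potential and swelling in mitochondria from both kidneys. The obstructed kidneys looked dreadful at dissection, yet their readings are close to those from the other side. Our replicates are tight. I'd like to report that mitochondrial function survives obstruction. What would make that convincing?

Most people would first add mice to sharpen the paired test. That only measures the difference between sides more precisely. After two weeks, the opposite kidney's mitochondria can be substantially impaired, so your results also fit damage to both. Here is what I would do.

1. Describe the present data as showing no detected difference between kidneys, and state that a bilateral effect remains possible.
2. Spend the extra mice on a fresh cohort, randomized to obstruction or sham surgery. This matters most, and shams run alone afterward will not substitute.
3. Prepare sham, contralateral and obstructed mitochondria together at equal protein concentration.
4. Use both succinate plus rotenone and pyruvate plus malate, and retain raw swelling absorbances. Normal pyruvate respiration or membrane potential can coexist with other defects.
5. For each endpoint, calculate confidence intervals for each side against sham and for the paired difference.

Claim preserved function only where the obstructed-versus-sham interval excludes a meaningful loss. Contralateral impairment is documented under few conditions, so your shams must establish whether it occurs in your mice.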